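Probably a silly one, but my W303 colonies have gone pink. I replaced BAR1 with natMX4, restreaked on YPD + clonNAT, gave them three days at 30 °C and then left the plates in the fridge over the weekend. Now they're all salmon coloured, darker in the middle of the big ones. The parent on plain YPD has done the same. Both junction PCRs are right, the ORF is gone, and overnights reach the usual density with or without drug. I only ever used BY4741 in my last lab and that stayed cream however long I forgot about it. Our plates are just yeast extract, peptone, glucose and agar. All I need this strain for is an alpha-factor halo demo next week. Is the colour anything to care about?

No, the colour is normal and your strain is fine for the demo. Standard W303 carries ade2-1, so when adenine runs low, an intermediate in its synthesis accumulates and forms a red pigment. Your plates have no added adenine, and the colour deepens with age, especially in colony centres. BY4741 has a working ADE2 gene, so it stayed cream.

If you'd like paler cells, add about 40 mg/L adenine sulfate to your medium. Otherwise, just start from a fresh overnight and spread a thin lawn, since heavy lawns blur the halos. Run the parent alongside with the same alpha-factor doses, and your MATa bar1 strain should give a clearly larger halo.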